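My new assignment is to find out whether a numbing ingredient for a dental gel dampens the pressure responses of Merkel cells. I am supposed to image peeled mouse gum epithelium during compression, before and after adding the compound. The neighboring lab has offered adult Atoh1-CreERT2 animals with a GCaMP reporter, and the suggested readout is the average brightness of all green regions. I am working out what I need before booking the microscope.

I need to know what is green. In adult oral tissue, this driver can mark mostly non-Merkel cells that also respond to pressure, so that average could track the compound's effect on them. I will stain for GFP and keratin 8, then divide double-positive cells by all GFP-positive cells. Evidence about the driver is sparse, so my own staining will decide. Unless nearly all the label is keratin 8-positive, I will use VGLUT3-Cre and check it likewise. I will then measure individual clustered cells, since scattered labeled cells in gums are usually not Merkel cells.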